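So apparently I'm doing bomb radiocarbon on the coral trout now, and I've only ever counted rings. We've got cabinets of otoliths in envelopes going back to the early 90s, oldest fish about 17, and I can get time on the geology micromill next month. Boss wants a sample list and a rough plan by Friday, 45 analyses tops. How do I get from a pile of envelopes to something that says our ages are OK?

You'll be testing whether the radiocarbon in each otolith core matches the hatch year your count implies. Your fish hatched after the sharp 1960s rise, so you'll use the later decline, roughly 2‰ a year. Individual dates will be uncertain by a few years, but the set can reveal a consistent ageing bias.

For Friday, list capture date, reef, count and implied hatch year for fish with an intact second otolith. Stick to one region and favour hatch years from the 1990s onward, since the curve is flat near its peak. I'd split the analyses into 14 juveniles aged zero or one, 24 adults, three duplicates and four spares. The juveniles provide your reference curve, so they must span the adults' hatch years. Make half the adults your oldest fish and the rest young to middling. Old fish and juveniles that supposedly hatched in the same year are especially useful, because they should match.

If juveniles are scarce, fill the gaps with otolith edges from young adults with known capture dates. Mill about 0.2 mm deep along the ridges beside the sulcus, and date each sample to the midpoint of the growth removed. You can also use a published regional coral or otolith series. Confirm that it covers your years before milling, and check its level and slope against your juveniles and edges. Even a tight coral curve can be offset from local fish, and one just 4‰ high makes them look two years younger.

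Ask the AMS lab now about turnaround and sample mass. Carbonate is 12% carbon, so a 3 mg core gives about 360 µg and may need small-sample handling. Practise on unwanted otoliths, using a yearling's as the template for width and depth, because later growth makes fish look younger. Sonicate cores in ultrapure water, dry, weigh and pack in clean glass vials, keeping adhesive out. Check that the mill and room have never been used for carbon-14 tracer work.

Get two blind counts per fish, and send about 12 samples first to check that the decline is measurable. Finally, plot adults against estimated core formation year over the reference, and report the mean offset in years, its confidence interval and any trend with age. Even scatter supports your ages, while adults sitting high suggest undercounting, and low suggests overcounting or oversized cores, provided the reference matches your known-age samples.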